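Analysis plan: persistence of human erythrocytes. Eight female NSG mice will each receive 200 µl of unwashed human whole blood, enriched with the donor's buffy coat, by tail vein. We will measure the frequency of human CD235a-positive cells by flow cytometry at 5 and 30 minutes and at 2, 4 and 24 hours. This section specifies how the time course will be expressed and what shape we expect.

Convention sets the 5-minute sample to 100% and expects a decline, but many human cells are already sequestered by then. With this product, that baseline lies in the trough. We therefore predict normalized values above 100% over 2–4 hours, apparently from returning cells, and few cells at 24 hours. We predict no initial dip, because it precedes the baseline. Evidence is too limited to specify the peak's height. We will co-inject fluorescent mouse red cells and also report recovery: the human-to-tracer ratio in blood divided by the injected ratio.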